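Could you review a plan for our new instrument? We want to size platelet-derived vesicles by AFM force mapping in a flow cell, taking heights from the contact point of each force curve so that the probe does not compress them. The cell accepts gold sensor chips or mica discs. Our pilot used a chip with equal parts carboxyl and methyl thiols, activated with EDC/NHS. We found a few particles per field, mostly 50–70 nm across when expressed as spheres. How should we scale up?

A height map records only the vesicles that the surface caught, in whatever state attachment left them. Contact-point imaging reduces squashing by the probe but cannot undo that earlier step. Your monolayer can flatten membranes and give equivalent diameters around half the expected value, perhaps through rupture or selective capture. More maps would only make that error look precise.

Switch to the mica discs before scaling up. Cleave one, then apply 0.01% poly-L-lysine, 0.2% glutaraldehyde and vesicles in amine-free buffer, each for 30 minutes followed by a thorough PBS rinse. Keep it submerged and map it within a day. Despite the polycation, expect better coverage and taller particles.

For about 100 vesicles per support, obtain height H and tip-corrected diameter D, and plot H/D against (D²H)^(1/3). A downward trend means that bigger vesicles flatten more, while an absent upper size range suggests losses. Support for this surface preference is slim and comes from tapping mode, so let electron microscopy of your preparation decide which support you adopt.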